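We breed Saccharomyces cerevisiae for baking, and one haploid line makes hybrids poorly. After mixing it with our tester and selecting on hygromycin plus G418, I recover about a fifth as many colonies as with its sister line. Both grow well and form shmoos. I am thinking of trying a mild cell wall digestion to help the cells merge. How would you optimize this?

Check under the microscope whether the cells already merge before you digest any walls. Your plates report cell fusion multiplied by the chance that a fused cell grows into a colony. Budding yeast normally joins its nuclei promptly, and zygotes that fail to do so tend to bud off haploids carrying only one resistance. Weakening the wall would not repair that.

Cross both lines in parallel with a tester expressing cytoplasmic GFP. Once the control has formed zygotes, usually within a few hours, examine about 100 mating pairs per cross for fluorescence in both partners. Calculate F as the poor line's fused fraction divided by its sister's.

Plate the same mixtures with both drugs and with neither. Calculate dilution-corrected hybrid frequencies, and take the same ratio between lines to obtain R.

If F is as low as R, work on cell fusion. If F is near 1, stain the zygotes' nuclei and follow their buds. R/F approximates relative outgrowth only when both lines form pairs equally often, so count paired and unpaired cells too.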